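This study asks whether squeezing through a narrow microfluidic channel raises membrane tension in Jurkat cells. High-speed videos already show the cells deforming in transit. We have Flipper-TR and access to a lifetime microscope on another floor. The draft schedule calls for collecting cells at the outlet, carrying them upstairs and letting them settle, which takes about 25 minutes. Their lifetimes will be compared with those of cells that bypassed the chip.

A hasty finding of "no change" could mistake recovery for absence of a response. We will therefore stain live cells before squeezing and fix them within about a minute of exit, using 4% paraformaldehyde for 15 minutes. Lifetime differences can survive this treatment, with stretched cells reading higher. Bypass cells, ten-minute recovery samples, and an isotonic and hypoosmotic pair will be fixed identically. Since evidence comes from one cell line, cells fixed while swollen must read above isotonic cells before we interpret a null result. Only relative changes will be reported.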